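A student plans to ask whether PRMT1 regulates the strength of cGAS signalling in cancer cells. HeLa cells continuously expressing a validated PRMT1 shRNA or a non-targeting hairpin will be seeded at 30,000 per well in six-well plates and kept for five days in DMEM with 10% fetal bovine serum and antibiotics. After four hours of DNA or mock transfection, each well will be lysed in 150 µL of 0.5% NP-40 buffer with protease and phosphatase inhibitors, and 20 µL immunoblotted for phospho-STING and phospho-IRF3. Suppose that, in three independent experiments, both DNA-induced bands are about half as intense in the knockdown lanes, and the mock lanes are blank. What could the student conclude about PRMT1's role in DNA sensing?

I would start with what each lane contains. The wells are matched at seeding, but then grow for five days before being lysed and loaded in fixed volumes. Each lane receives the same fraction of a well, which represents the same amount of cellular material only if both lines grow equally. No protein assay or loading control is described.

PRMT1 is the main protein arginine methyltransferase, and depleting it commonly slows proliferation. As a rough estimate, HeLa cells doubling every 24 hours would go from 30,000 to 960,000 in five days. Lengthening that to just 30 hours gives 480,000. This very plausible slowdown would halve both bands with no change in signalling per cell, and it would recur in every experiment. Blank mock lanes show that the signal depends on DNA, but say nothing about loading.

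Slower growth could also change the response itself, because density and cell-cycle state affect transfection, and sparser wells receive more DNA per cell. Those effects could go either way, so you cannot count on them to cancel the shortfall. They are secondary here, as having less lysate in the lane could already explain the entire result.

The student could conclude only that knockdown wells yield about half as much phospho-STING and phospho-IRF3. Fewer cells is the likeliest explanation, and a role for PRMT1 in DNA sensing remains unestablished. I would count and reseed both lines the day before transfection so that they are stimulated at matched density, check DNA uptake, and load equal protein. Then quantify phospho-STING and phospho-IRF3 against their total proteins, with a total-protein stain for loading. Any remaining lysate can be checked this way now. A reduction that survives these corrections would support PRMT1 promoting the response.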